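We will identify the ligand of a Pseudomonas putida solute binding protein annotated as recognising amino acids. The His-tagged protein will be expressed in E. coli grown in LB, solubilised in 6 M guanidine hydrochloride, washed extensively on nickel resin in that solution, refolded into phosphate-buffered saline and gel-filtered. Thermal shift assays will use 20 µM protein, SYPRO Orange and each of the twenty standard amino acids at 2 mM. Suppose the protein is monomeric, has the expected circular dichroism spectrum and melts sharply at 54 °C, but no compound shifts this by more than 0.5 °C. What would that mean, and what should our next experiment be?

A flat result is only informative if the binding site was empty to begin with. Solute binding proteins can hold a ligand tightly throughout purification, and LB is rich in amino acids. An already occupied protein could look healthy, melt sharply and respond very little to added ligand. Here, however, 6 M guanidine should dismantle the pocket, and extensive washing removes whatever is released while the protein stays on the resin. Refolding in saline supplies no new amino acids, so carryover is a poor explanation.

That treatment does raise the possibility of misfolding. Circular dichroism mainly reports secondary structure and cannot prove that a pocket is intact. Still, these proteins generally refold well, and a monomer with the expected spectrum and a sharp transition is good evidence of a native fold. Phosphate could compete if it were itself a ligand, but it is an unlikely occupant of an amino acid type of site.

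Next, consider whether binding could go unseen. At 2 mM, each compound is in hundredfold excess over protein, so it will not be depleted. With a typical unfolding enthalpy, a dissociation constant of 10 µM would raise the melting temperature by roughly ten degrees, and even 200 µM would give several. A shift below half a degree suggests millimolar affinity at best, much weaker than expected for a transporter's natural ligand.

This leaves the annotation, which usually rests on sequence similarity and identifies a family more reliably than a substrate. A few changed pocket residues can alter specificity, and P. putida feeds on many related compounds that are absent from your panel.

The result would most likely mean that the natural ligand is not one of the twenty standard amino acids. I am fairly confident of this, although it does not show what does bind. Keep the preparation and assay unchanged, and next screen a broader panel including D-amino acids, ornithine, citrulline, GABA, opines, betaines, polyamines and dipeptides.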